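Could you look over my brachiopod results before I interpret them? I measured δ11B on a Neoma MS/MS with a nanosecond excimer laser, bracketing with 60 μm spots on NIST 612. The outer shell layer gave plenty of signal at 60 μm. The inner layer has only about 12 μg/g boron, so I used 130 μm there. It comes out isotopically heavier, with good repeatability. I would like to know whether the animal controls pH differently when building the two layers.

Your spot sizes could have produced that contrast. With this equipment, carbonate reads too heavy when its spot is wider than the one on the glass, and only your inner layer was measured that way. Older instruments and plasma-loading models would suggest a light bias, but that expectation fails here.

Remeasure both layers and the glass at one diameter, keeping within 10 μm. Choose the smallest that gives roughly 40 mV of 11B on 10^11 Ω amplifiers from the inner layer. Use a common fluence, repetition rate and mode, even if one layer ablates faster. Begin with a clean skimmer cone, and confirm that comparable carbonate standards return their accepted values within combined uncertainty.

The effect is not widely tested and varies between materials, so gauge it locally. With the glass at 60 μm, measure a homogeneous carbonate in triplicate at 40, 60 and 130 μm, at precision better than 1‰. The difference δ11B(130) − δ11B(60) indicates the artefact, but is not a transferable correction. Interpret only the contrast that survives remeasurement.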